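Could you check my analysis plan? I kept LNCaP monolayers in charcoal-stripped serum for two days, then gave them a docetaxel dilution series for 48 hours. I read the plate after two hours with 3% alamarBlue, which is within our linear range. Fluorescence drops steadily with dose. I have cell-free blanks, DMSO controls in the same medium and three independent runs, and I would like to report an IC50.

You can fit the curve from these readings. Fluorescence depends on both the number of cells and how much dye each reduces, so it misleads when a drug shifts the second quantity. That is a concern with abiraterone acetate or enzalutamide, which can lift the signal of androgen-deprived monolayers above vehicle without adding cells. Your cultures received only docetaxel. With that drug, fluorescence and DNA fall together, and alamarBlue remains a useful proxy for cell number.

1. Subtract the matching cell-free blank from each well.
2. Calculate percent of control as 100 × corrected treated signal / mean corrected DMSO signal. Your stripped-serum DMSO wells are the right reference, because stripping lowers fluorescence by itself.
3. Fit a four-parameter logistic curve against log concentration for each run, checking that your doses define both plateaus.
4. Report the geometric mean of the three IC50 values with its confidence interval, and state the medium and exposure time.

Describe the result as a decrease in viable cells relative to vehicle. You would need a death assay only to claim that the cells were killed.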